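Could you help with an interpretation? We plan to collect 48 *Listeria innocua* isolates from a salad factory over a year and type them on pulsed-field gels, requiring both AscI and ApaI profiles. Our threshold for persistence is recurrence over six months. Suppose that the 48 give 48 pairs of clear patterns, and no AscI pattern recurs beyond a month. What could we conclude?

You could report that you detected no persistence. A negative result after a compulsory test does make me ask who was excluded, since a requirement can erase a class of real cases. Fly geneticists who insist on a visible PCR deletion, for example, can discard mutants whose defect possibly lies in a small, distant regulatory change.

For that to happen, some cases must fail the requirement. Certain *L. innocua* clones give no usable ApaI pattern, and demanding one can hide a factory's main resident. In your scenario, however, all 48 isolates supply both patterns, so nothing is excluded.

Assign ordinary two-enzyme pulsotypes, apply your six-month threshold, and state that no strain met it at the sites and times sampled. Your typing needs no adjustment.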